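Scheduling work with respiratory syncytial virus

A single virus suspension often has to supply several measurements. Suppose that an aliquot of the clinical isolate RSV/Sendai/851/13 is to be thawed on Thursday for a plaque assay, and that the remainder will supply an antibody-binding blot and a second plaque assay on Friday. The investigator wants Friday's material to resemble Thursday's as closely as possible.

Hold the remainder at 20 °C, and make the interval as short as practical. Refrigeration damages this isolate: after a day in suspension at 4 °C, essentially no infectivity and less than half of the prefusion F signal remain. Total F is unaffected, so an antibody recognizing both conformations reveals nothing amiss.

At 20 °C, infectivity is largely retained, while prefusion signal declines less than it does in the cold. The tube therefore belongs in a 20 °C incubator, with both assays scheduled first thing on Friday.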